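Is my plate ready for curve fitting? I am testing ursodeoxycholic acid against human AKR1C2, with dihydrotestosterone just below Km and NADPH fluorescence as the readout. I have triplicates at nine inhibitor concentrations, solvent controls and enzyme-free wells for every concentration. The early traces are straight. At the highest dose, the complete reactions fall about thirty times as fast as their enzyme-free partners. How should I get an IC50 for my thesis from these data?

Subtract the matched blanks and fit the fluorescence data you already have.

Take the initial rate of signal loss in each well and subtract the mean rate of the enzyme-free wells at that inhibitor concentration. Call the result v, and treat the solvent controls the same way to get v₀. Calculate percent activity as 100 × v/v₀, then fit activity = 100/[1 + ([I]/IC50)^h], where h is the slope factor. Check that your doses bracket the midpoint, and report the substrate concentration with the result.

This readout gets into trouble when turnover is very slow and the inhibitor dims NADPH fluorescence, as indomethacin does. Blanks may then lose signal faster than inhibited reactions. No recalibration can rescue the resulting negative rates, so one has to stop the reactions and measure product by chromatography and mass spectrometry.

Your most inhibited wells, however, outrun their blanks thirtyfold. The subtraction amounts to only about three percent where it matters most, so it gives you no reason to develop a product assay.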